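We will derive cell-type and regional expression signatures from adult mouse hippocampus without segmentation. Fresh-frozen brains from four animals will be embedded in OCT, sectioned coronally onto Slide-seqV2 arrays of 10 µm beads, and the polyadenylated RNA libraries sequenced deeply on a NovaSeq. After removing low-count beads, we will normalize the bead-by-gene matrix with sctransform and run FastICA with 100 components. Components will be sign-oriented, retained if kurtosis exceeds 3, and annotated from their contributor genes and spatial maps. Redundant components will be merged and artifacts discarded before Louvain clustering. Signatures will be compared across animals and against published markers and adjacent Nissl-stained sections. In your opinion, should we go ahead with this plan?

A 10 µm bead is about the size of a cell body, but it collects RNA from whatever lies above it, often parts of several cells. ICA is a reasonable response, because it can represent each bead as a sum of expression programs. Sparse counts may split programs or produce noise among 100 components, but removing poor beads, merging duplicates and discarding artifacts should handle much of that. Fresh-frozen tissue in OCT suits the capture chemistry.

The kurtosis filter could lose broad, smooth gradients. However, most hippocampal cell types and subfield layers occupy a small share of the beads, giving the heavy tails that it favors. I would regard that as a limit on completeness rather than a reason to redesign.

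Now suppose our signatures agree across four animals, contain the expected markers and match the Nissl sections, yet assign genes to the wrong cells. That could happen because ICA separates sources by statistical independence, while anatomy keeps some sources together. Endothelial cells, pericytes and astrocyte endfeet repeatedly share beads, as do astrocyte processes and pyramidal dendrites carrying their own mRNA. One component can absorb such a neighborhood, and Louvain can then turn mixed beads into a convincing cluster. We might report a regional astrocyte signature whose regional genes actually come from nearby neurons.

Our checks would struggle to catch this. The same neighbors recur in every mouse, Nissl staining cannot assign transcripts to cells, and finding known markers does not validate the other genes beside them. Regional signatures remain meaningful, but cell-type claims are exposed.

I would go ahead with one precaution: before calling any signature cell-type specific, we should test it against an existing hippocampal single-cell reference, asking whether a mixture of types explains it better, and label it regional or mixed if so. I am fairly confident in the major regional patterns, while mistaken attribution remains a real risk for glial, vascular and rare populations.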